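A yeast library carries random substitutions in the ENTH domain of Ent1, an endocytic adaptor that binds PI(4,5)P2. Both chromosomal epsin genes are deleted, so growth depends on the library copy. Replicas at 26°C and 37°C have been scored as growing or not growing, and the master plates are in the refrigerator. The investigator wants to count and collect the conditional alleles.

Each score arises from whether a colony has enough working protein at that temperature. In a simple illustrative model, activity is A = F × L/(K + L), where F is the folded fraction, L is available lipid, and K is the dissociation constant. Growth requires A to exceed a threshold.

Warming can lower F and raise K, reducing activity. It can also raise L, increasing activity, especially when binding is weak. Because these effects oppose each other, A could fall below the threshold at 35°C and climb above it at 37°C. Two passing scores therefore cannot establish growth between them, and the present count may be too low.

It follows that the whole library needs an intermediate measurement. Replicate all masters to 26, 35, and 37°C, score at two days, and collect cool-growing colonies that fail at either higher setting. Retest beside wild type at verified temperatures, adding 30°C, and assign each allele the temperature of its poorest reproducible growth.

Lipid compensation remains unproven, and known reversals are few. These plates will check whether this library contains any.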